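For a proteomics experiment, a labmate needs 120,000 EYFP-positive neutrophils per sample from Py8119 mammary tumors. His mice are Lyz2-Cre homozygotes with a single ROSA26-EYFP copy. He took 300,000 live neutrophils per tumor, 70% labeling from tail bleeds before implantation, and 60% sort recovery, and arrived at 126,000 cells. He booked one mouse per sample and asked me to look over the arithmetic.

The multiplication is right, but healthy blood can greatly overstate labeling within a tumor, even with both Cre alleles. Budget for a fifth of neutrophils being labeled, or half if collecting monocytes, macrophages or CD11b+ dendritic cells. Then 300,000 × 0.2 × 0.6 gives 36,000 cells, requiring four mice per sample. This allowance reflects one model, and experience elsewhere is mixed. First measure EYFP among surface-gated tumor neutrophils at harvest age, against a Cre-negative tumor. Run blood and lung alongside, since better-labeled lung neutrophils and almost uniformly positive alveolar macrophages would show that the line works.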